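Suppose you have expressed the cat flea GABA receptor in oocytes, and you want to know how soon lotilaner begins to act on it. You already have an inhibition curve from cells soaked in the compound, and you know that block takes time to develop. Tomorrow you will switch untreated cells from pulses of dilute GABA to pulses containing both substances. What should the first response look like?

You might say unchanged, because binding is slow. But an allosteric antagonist can initially increase current. On fly RDL, lotilaner arriving with low GABA lifts the first peak about a third above control, and later peaks drop about a third below. Fipronil inhibits straight away. That evidence is limited, so test your flea receptor. At EC10 or below, record five control pulses, then two to five with drug. Divide each peak and final current by its counterpart in the last control. Never average across pulses, because the rise and fall can cancel.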